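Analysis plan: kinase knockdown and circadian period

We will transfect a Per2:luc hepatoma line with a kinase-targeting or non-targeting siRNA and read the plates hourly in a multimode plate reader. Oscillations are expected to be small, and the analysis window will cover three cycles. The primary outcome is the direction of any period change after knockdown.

Short, weak rhythms can appear faster by one estimator and slower by another. That reversal is known in nobiletin-treated MCF7 Bmal1:luc cells, so we will check for it after knockdown.

We will report each group's fraction passing an FFT-based rhythmicity test (p < 0.05). Periods will come from damped cosine fitting, peak intervals, trough intervals, and rising and falling mean-crossing intervals. All five group differences will be reported separately, using 10,000 label permutations and Bonferroni correction. Persistently opposed significant effects, or an unreliable rhythm in either group, will be recorded as unresolved, with no direction assigned.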